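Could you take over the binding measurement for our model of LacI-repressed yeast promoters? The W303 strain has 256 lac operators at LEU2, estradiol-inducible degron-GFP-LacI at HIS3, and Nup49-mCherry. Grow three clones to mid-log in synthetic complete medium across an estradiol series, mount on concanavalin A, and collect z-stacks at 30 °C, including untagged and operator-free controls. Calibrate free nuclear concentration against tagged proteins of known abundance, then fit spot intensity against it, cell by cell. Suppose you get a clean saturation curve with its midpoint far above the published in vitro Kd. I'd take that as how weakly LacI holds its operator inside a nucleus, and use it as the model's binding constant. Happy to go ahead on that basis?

My first question is what else could set that midpoint. The array can soak up protein, since 256 sites in a nucleus of roughly three femtolitres amount to about 140 nM. But you are fitting against free concentration, so depletion is handled if the spot and its blur are excluded. The untagged and operator-free controls should cover autofluorescence and aggregates.

The degron gives me more pause. If bound LacI can be degraded, destruction empties operators just as dissociation does, and the midpoint becomes the sum of both rates divided by the association rate. With a half-life of roughly ten minutes and association at roughly a million to ten million per molar per second, turnover alone would put it around 0.1 to 1 nM, well above a picomolar Kd. Rapid turnover also leaves more GFP immature than in stable standards, although that would lower the apparent midpoint and so cannot explain a high one.

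Then I wonder whether the diffuse signal is really free protein. LacI binds DNA nonspecifically, so much of that fluorescence probably comes from molecules on other chromatin. Nucleosomes may also hide operators, and a long repeat need not be packaged like your promoters. Both effects could give a clean, strongly shifted curve even if LacI holds an exposed operator as tightly as ever.

I would collect the data, but I am fairly confident that reading the midpoint as weak binding risks misleading the model. I would treat it as an apparent constant for this fusion on this array, with two additions. First, I would repeat the series without the degron to see how much turnover contributes. Second, I would measure repression of one of your actual promoters against nuclear concentration, using the repressor you intend to model, and adopt the array value only if it predicts that curve.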